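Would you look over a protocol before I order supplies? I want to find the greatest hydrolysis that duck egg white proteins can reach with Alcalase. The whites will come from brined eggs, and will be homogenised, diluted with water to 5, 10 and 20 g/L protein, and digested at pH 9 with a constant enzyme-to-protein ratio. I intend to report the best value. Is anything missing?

Look at what your starting material retains from its earlier processing. Whatever shares a tube with the substance you care about can mute its response. Marine chemists meet this when one class of surfactant conceals another from a dye, probably by binding to it, and they get better readings by keeping their extracts apart.

Your protein will share every run with salt from the brine. If that or another small solute hinders digestion, even your best value will understate what the proteins allow. I can't say that it will in egg white. In citrated bovine plasma, however, dialysable material costs about a third of the measured hydrolysis at just 5 g/L. Salts are suspected, though unproven, and agreement between the two most dilute runs gives no protection.

Add a paired comparison before committing. Dialyse part of the white cold, using 3.5 kDa tubing to keep its small proteins, until the water stops gaining conductivity after each change. Reassay the protein and base all dilutions and enzyme doses on that number. Digest treated and untreated white at 5 and 20 g/L. If dialysis raises hydrolysis, use dialysed white for the full series.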